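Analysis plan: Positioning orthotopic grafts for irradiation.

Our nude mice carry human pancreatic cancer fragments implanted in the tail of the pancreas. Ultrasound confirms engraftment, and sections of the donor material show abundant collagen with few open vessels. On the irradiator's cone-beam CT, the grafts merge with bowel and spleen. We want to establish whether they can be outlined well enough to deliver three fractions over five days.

We will test delayed enhancement with Fenestra LC. Although designed for liver imaging, it gradually builds up in spontaneous KPC tumours, which are also fibrotic and poorly perfused. Rejecting it on histology or an early scan could therefore discard a useful agent. The evidence is sparse and confined to that model, so uptake in our grafts must be established first.

1. We will give a few mice with confirmed grafts the supplier's intravenous dose.
2. We will judge uptake at about 24 hours, since the signal at one hour is mostly vascular. Starting settings will be 60 kV, 0.8 mA and 1440 projections, delivering roughly 6 cGy per scan.
3. Liver and spleen will serve as bright references and kidney as the low reference. Grafts that behave like KPC tumours will contain patches ranging from kidney to liver brightness.
4. We will separate the mass from liver and spleen by shape and position, keep its dim areas inside the contour, and compare it with ultrasound. No Hounsfield cutoff will be applied.
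5. We will rescan before any repeat dose. In KPC tumours, contrast can remain for six days or more, ending up strongest at the rim.
6. Pilot animals will receive 4 Gy, with tissue collected one hour later for γH2A.X staining. Graft should stain and spared kidney should not, while nearby duodenum may well be positive.
7. Before processing those tissues, we will scan the excised graft beside liver, spleen and kidney to confirm uptake. Histology will define the cancer, since enhancement may not separate it from diseased pancreas.

If uptake is inadequate, we will identify the mass by ultrasound, inject 250 µl of iohexol intraperitoneally and scan about eight minutes later. That outline fades in 30 to 60 minutes, so each fraction will need a fresh injection.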